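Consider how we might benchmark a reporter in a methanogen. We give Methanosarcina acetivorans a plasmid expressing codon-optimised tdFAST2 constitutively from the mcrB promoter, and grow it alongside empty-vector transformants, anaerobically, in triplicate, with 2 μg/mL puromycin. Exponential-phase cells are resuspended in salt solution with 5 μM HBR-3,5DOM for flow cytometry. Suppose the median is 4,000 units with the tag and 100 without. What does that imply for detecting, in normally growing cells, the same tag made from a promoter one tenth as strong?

Let's split the 4,000 units into 100 of background and 3,900 from the tag. The empty-vector cells saw the same dye, so that background already includes autofluorescence and nonspecific staining. Only the tag's share scales with the promoter, giving us 390 plus 100, or about 490.

Now, could constant expression make our benchmark cells unhealthy and their brightness unrepresentative? The mcrB promoter is strong, so some burden is possible. But tdFAST2 is a small, soluble protein that needs no oxygen or chromophore maturation, the dye is added only after growth, and both cultures experience the same puromycin. For our prediction to fall to twice background, sickness would have to have inflated the benchmark about fourfold. Slower growth does concentrate a stable protein, but that would take a gross defect, obvious beside the empty-vector cultures. A modest burden would shift the estimate only modestly, and if it limited production, the weaker promoter would do better than predicted.

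We should also ask whether the signal scales with the amount of tag. With 5 μM dye in large excess over the tag in a dilute suspension, the occupied fraction should be similar at both expression levels. If dye entry limited the bright cells, our estimate would again be conservative.

So we expect the weaker promoter to be readily detectable in normally growing cells, with a median of roughly 500 units, about five times background, at the same settings and growth phase. The population shift should be clear, although the medians alone cannot tell us how much the tails will overlap when we classify individual cells.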